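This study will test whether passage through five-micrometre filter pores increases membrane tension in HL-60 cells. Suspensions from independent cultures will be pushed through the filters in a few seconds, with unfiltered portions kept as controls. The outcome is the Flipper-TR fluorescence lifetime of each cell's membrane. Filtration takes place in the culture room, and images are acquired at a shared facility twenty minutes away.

A hasty comparison could report no effect simply because the cells recovered in transit. We will therefore stain them alive and fix aliquots before, immediately after and ten minutes after filtration, using 4% paraformaldehyde for 15 minutes at room temperature, which can preserve lifetime differences. The primary contrast is immediate versus unfiltered cells, using the biexponential component carrying most photons. Because validation is sparse, identically fixed swollen cells must read above isotonic controls before we interpret a null result. Failing that, we will fix sooner. Only relative changes will be reported.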